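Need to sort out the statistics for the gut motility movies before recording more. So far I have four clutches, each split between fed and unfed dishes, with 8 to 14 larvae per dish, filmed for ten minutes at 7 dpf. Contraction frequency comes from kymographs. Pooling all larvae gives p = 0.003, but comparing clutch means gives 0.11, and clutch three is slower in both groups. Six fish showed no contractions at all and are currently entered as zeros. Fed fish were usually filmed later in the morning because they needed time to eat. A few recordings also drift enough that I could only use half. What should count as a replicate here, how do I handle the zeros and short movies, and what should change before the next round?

Your replicate is the dish, because that is what received the food, and dishes are paired within clutch. That gives you four pairs. The pooled p = 0.003 treats dishmates as independent and overstates the evidence. If the 0.11 came from an unpaired test, redo it as a paired t-test, which removes baseline differences such as slow clutch three. Keep that clutch, plot all four pairs, and report the mean difference with its confidence interval. A mixed model with clutch and dish as random effects should agree if it uses small-sample degrees of freedom.

Recheck the six zero movies. If the fish had a normal heartbeat and a clearly visible gut, the zeros are real and stay in. If the fish was dead, damaged or unscorable, enter it as missing. Report how many were quiescent in each group, and check whether the conclusion holds among contracting fish alone.

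For drifting movies, try rigid registration in Fiji first. Otherwise, use contractions per usable minute, with a minimum such as five continuous minutes applied blind to group. Trimming some good movies will show whether half a recording is representative. Record counts and durations separately so you can also fit a negative binomial mixed model with log duration as an offset.

The biggest problem is that feeding is confounded with time of day, which no analysis can reliably undo, so treat this round as a pilot. Next time, stagger feeding so each fish is filmed at a fixed interval after its meal, mock-feed the controls, and alternate groups throughout the session. Hold temperature, anaesthetic exposure and settling time constant, confirm food in the gut, and score coded files.

Put the extra effort into more clutches. Eight to ten, with six to eight larvae per dish, is a reasonable starting plan, but check it against the spread of your four paired differences and fix the number and exclusion rules before filming.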